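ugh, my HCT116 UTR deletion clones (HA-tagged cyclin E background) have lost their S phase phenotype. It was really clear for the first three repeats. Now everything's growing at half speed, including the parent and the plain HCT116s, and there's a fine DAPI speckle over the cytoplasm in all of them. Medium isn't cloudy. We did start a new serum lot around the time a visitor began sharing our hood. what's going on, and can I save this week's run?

This is very likely mycoplasma. Serum could slow growth, but wouldn't explain cytoplasmic DAPI speckles. This week's run isn't usable, because infection distorts the cell cycle.

1. Quarantine the cultures, tell everyone sharing the hood, and run a mycoplasma PCR on medium left on cells for 48 to 72 hours. Include the visitor's lines.
2. If positive, discard cultures and opened media, and clean the hood and incubator.
3. Thaw stocks predating the slowdown and test them before repeating.
4. Treat irreplaceable clones with Plasmocin at 25 µg/ml for two weeks, retesting after two weeks without it.
5. If tests are repeatedly negative, compare serum lots on freshly thawed cells.

Your first three repeats are probably fine, and testing leftover DNA or pellets from them would check that.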